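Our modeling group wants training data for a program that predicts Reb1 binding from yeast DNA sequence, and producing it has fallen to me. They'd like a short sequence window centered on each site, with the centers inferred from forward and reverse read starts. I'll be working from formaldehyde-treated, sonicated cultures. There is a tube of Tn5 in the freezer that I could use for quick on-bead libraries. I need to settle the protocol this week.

The model will learn from whatever I center those windows on, so the read ends need to reflect where Reb1 is. Tagmenting a sonicated yeast ChIP mixes the strands, leaving many forward ends to the right of the site and reverse ends to the left. This is best documented for Ume6, with Reb1 looking similar. I can't say how far it would move my centers. Tn5 also biases ends toward its preferred sequences, which is unwelcome in data for a sequence model.

Could better enzyme rescue it? Commercial Tn5 shrinks the broad shoulders somewhat, but they stay prominent and the sequence bias remains. Adding more barely helps.

So I'll ligate adapters to immunoprecipitated fragments sheared to 100–500 bp. Before exporting anything, I'll view both strands around strong, isolated motifs across 200 bp and 2 kb. Shifting each strand inward by half the peak-to-peak distance will give me summits for the window centers.

Should the modelers want near-base labels, I'll move to ChIP-exo 5.0. Otherwise they get windows from ligated libraries.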